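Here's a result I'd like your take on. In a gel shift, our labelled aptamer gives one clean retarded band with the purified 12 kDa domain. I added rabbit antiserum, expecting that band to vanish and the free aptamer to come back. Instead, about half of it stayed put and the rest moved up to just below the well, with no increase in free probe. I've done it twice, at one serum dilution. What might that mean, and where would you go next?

That looks like a supershift, with antibodies binding the domain while the aptamer stays on, so at least some recognise a separate site. The unmoved half probably means the antibody was limiting. Alternatively, a serum protein could be binding the aptamer itself.

Next, run aptamer plus antiserum without the domain, and the complete reaction with preimmune or normal rabbit serum. Neither should give the upper band. Alongside, titrate the antiserum in threefold steps from about 1:10 to 1:1,000. A true supershift should take up more of the original band as antibody rises, whereas a plateau suggests some domain has hidden epitopes.

If the controls shift too, add about 0.1 mg/mL tRNA or use protein A purified IgG. A 4% gel will help large complexes clear the well.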